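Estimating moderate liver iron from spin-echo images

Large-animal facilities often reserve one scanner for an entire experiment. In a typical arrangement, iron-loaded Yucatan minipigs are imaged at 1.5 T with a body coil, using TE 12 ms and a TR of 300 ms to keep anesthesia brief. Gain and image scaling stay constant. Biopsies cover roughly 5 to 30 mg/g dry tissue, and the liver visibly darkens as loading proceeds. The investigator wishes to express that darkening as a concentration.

An internal reference is useful only when it removes more variation than it introduces. Dividing by paraspinal muscle corrects differences in scanner scaling, but here those differences are already small, while every fluctuation in muscle passes into the result. The penalty is most apparent at short TR and below about 34 mg/g. Near TR 1200 ms, the reference may offer a small advantage.

The preferred starting measure is thus the liver mean itself. Obtain this value, S, from a uniform area about 10 mm square on a central slice, excluding vessels and artifacts. Regress the natural logarithm of biopsy iron on S to obtain intercept a and negative slope b. Then iron = exp(a + b × S). Repeated examinations require a mixed model with an animal random effect and variance that follows signal.

This guidance has a slender experimental basis. Test it locally by calibrating liver/muscle as well and comparing percentage errors in animals excluded from the fit. The raw-signal equation belongs to one scanner, coil, gain and scale, whose stability should be followed with a phantom.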